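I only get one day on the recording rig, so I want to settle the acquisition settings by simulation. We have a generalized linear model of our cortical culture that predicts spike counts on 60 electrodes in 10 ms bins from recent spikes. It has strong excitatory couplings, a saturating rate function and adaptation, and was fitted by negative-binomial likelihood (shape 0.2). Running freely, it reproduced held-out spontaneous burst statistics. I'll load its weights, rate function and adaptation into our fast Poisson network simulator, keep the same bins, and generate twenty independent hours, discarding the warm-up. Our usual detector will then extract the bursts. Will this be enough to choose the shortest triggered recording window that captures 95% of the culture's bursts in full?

The window will come from the upper tail of the burst durations that the detector finds in simulated spike counts. Those counts depend on both the predicted mean and the random draw around it. Weights, rate function and adaptation carry over the rule for the mean, but the draw changes from negative binomial to Poisson.

With shape 0.2, the variance is the mean plus five times its square, whereas Poisson variance equals the mean. At 0.01 expected spikes per bin, they barely differ. At one expected spike, the variances are six and one, and the chances of an empty bin are about 70% and 37%. Pooling 60 electrodes smooths both but leaves that variance ratio intact. Each draw also feeds back through strong excitation, so a large count can ignite a burst and a run of empty bins can end one. Poisson bursts could therefore be rarer and more uniform, and start from a different level of adaptation. Saturation limits runaway firing but cannot restore the missing fluctuations. The successful free run, assuming it used the fitted distribution, validated a different process.

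Would twenty hours be enough otherwise? Even one burst a minute gives 1,200 bursts, fixing 95% coverage with a standard error of about 0.6 percentage points if they are roughly independent. That is ample. The 10 ms bins blur each boundary by only about a bin, which rounding outward covers, and discarding the warm-up deals with the starting state.

As planned, I would not trust this to set the window. I am confident that the sampler changes the dynamics, though unsure how far or in which direction the window would move. I would restore negative-binomial sampling by multiplying each electrode's expected count, in every bin, by an independent gamma variable with shape 0.2 and mean one before the Poisson draw. Then I would confirm that this simulator reproduces the held-out burst rate and long durations before generating the twenty hours.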